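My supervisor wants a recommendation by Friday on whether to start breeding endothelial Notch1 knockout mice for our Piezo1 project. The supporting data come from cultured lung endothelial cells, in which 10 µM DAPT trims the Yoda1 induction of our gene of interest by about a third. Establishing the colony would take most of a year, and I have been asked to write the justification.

I cannot justify mice yet. DAPT can weaken Yoda1-evoked calcium entry by about as much as our gene dropped, so Notch might be uninvolved. That effect is sparsely documented, and I need to check our cells.

I will run fura-2 with identical doses and timing, taking 1 − (inhibitor area / vehicle area) from control-subtracted traces. I will also try 5 µM GI254023X, which inhibits ADAM10 and should spare entry. If it blocks Notch1 cleavage, preserves calcium and reduces induction, I will confirm with Notch1 knockdown before recommending breeding. If only DAPT lowers induction, I will suspect calcium.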